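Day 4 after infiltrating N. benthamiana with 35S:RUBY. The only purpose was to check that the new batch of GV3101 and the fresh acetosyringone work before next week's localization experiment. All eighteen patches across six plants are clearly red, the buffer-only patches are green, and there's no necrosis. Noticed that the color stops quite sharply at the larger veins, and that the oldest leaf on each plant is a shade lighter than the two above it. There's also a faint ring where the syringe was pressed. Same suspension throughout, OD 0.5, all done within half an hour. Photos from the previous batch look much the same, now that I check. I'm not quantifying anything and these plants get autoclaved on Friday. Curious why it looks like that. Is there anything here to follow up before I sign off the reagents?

There's nothing to follow up, so sign off the reagents. Eighteen red patches out of eighteen, green buffer controls, no necrosis and a match to the previous batch are a clear pass.

All three things you noticed are normal:

- The color stops at larger veins because the suspension travels through the air spaces between mesophyll cells, and the tightly packed tissue around those veins blocks its path. The pigment stays in the vacuoles of the cells that make it, so the edge remains sharp.
- The oldest leaf is lighter because older leaves generally give weaker transient expression than younger, recently expanded ones.
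- The ring is slight bruising where the syringe rim pressed against the leaf.

For next week, use the same preparation and infiltrate the two upper leaves that gave the strongest color. Outline each patch with a marker while it still looks water-soaked, since you won't have red to guide you, and take your imaging pieces away from the syringe mark because damaged cells autofluoresce. Two to three days after infiltration usually suits localization.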